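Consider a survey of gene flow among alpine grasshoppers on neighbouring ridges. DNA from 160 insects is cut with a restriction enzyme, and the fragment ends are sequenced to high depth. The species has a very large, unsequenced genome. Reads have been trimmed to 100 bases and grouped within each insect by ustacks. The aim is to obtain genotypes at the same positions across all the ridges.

Restriction enzymes cut at fixed sites, so reads from one locus start at the same base and differ mainly through alleles and errors. Clustering within an insect reduces them to one consensus.

Those consensuses must then be matched between insects. The customary program, cstacks, can silently lose most shared tags, especially at high depth. Accumulating errors may make deep loci resemble repeats, although that explanation is unproven.

Observe, however, that consensuses from one locus are equal in length and nearly identical, which is exactly the input ustacks handles. The procedure follows from this.

1. Because origins must remain traceable, give every consensus a unique name containing its insect's identifier. Pool them as a FASTQ with constant, high placeholder qualities.
2. Because even a lone record represents a whole locus, run ustacks with `-m 1`. Here `-M` describes differences between individuals, so start with `-M 2 -N 4`. Low-diversity inbreeders would call for `-M 1`.
3. Because an insect can contribute several records, count distinct insects per cluster. For 50% presence, require 80.
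4. Because clustering can leave alleles apart, compare all retained tags with blastn and keep one per group at 98% identity or higher, meaning up to two differences here. This is essential: if alleles A and B both remain, A reads align to A and B reads to B, and neither alignment shows a variant.
5. Because consensuses conceal heterozygosity, return to the trimmed reads, aligning with Bowtie 2 and calling with GATK. Demand about eight reads per genotype so that both alleles are likely to be seen.

Practical validation is narrow, covering a few plants with older programs. Verify that nearly all shared cstacks tags are recovered, and that shared tags climb to a plateau as read subsamples grow. Fewer SNPs at a looser presence threshold suggest leftover allelic duplicates. Try adjacent mismatch and identity settings, tightening them if excess heterozygosity suggests merged paralogs. Screen for repeats unless the digest favours low-copy DNA.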